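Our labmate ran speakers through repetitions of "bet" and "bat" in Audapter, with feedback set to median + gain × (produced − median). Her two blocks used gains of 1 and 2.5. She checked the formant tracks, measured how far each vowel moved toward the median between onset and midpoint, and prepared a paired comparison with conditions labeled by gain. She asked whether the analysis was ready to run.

Run the paired comparison with the conditions labeled as they are. A gain setting becomes misleading when it is meant to shrink natural deviations, because the shifter's estimation and filtering errors can then dominate the little that should remain. Her gains are 1 and 2.5, so neither block attenuates anything. Magnified deviations are large relative to those errors, and the delivered scaling can be expected to lie close to the setting. She can interpret the difference in centering as the effect of magnified feedback.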